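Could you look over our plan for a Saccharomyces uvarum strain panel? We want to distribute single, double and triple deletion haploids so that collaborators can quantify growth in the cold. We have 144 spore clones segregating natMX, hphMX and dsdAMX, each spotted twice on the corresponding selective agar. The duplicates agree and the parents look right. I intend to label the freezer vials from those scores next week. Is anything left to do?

Run colony PCR at the dsdAMX locus on all 144 clones before labeling, using the very stocks you will distribute. Growth on D-serine can misreport genotype much more often than antibiotic resistance does. A strain that misleads once will probably mislead on its duplicate, and neither parental spots nor a 1:1 ratio certifies individual offspring. Every collaborator would inherit the wrong labels.

Pair one flanking primer with two internal primers, one for the cassette and one for the original gene, giving products you can separate on a gel. Include the two parents and a template-free tube. Repeat failures, and restreak anything with two products before checking its ploidy. Where gel and agar conflict, test a fresh single colony, and hold back any clone you cannot resolve.

For natMX and hphMX, start with about 30 clones covering all classes, extending to the whole panel wherever an error is confirmed.

I cannot predict your error rate, because the evidence is sparse. Keep both sets of calls in the inventory so you can measure it.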